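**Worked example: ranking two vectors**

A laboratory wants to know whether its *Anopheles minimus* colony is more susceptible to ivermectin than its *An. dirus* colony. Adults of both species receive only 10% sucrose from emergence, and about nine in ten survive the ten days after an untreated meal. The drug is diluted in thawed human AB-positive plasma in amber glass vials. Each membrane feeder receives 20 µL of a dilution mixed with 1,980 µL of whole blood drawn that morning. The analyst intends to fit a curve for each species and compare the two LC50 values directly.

The direct comparison is appropriate. Meal composition distorts a species ranking when plasma is fed in place of blood. At the same ivermectin concentration, plasma is less lethal than whole blood to *An. dirus* and more lethal to *An. minimus*, so the errors do not cancel. In this example, however, plasma merely carries the drug into a meal that is 99% fresh whole blood. There are no missing red cells to replace and no correction to apply.

The diet can also stand. Prolonged multivitamin feeding can raise the *An. dirus* LC50, which is why supplements, used for their apparent survival benefit, are best confined to the first 48 hours of adult life. These adults receive none, and their background mortality is ordinary for sucrose.

The assay therefore proceeds in the standard way.

1. Pilot each species separately to find concentrations running from little killing to nearly complete killing.
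2. Dilute the DMSO stock in plasma to 100 times each target, and mix with blood as described. A 500 ng/mL dilution gives a nominal 5 ng/mL meal. Prepare controls with the same solvent and plasma content.
3. Replace sugar with water for 16–20 hours, and feed females at 5–7 days old.
4. Retain engorged females, supply 10% sucrose on cotton changed daily, and record deaths for ten days.
5. For each species, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), with C the meal concentration, h the slope and b the estimated baseline mortality.
6. Repeat with independent cohorts, and report both LC50 values and their ratio with confidence intervals.

If the *An. minimus* value is clearly lower, that colony is the more susceptible to ivermectin in spiked blood. As with any colony assay, wild populations may respond differently.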